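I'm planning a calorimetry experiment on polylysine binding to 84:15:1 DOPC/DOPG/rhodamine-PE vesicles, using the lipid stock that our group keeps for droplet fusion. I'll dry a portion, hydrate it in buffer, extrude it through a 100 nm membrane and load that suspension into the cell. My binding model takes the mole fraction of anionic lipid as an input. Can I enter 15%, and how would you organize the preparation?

Yes, enter 15%. The weighed ratio becomes misleading for this mix when small vesicles are fused in droplets in fluorinated oil, released and pelleted. That workflow retains DOPC and the dye only about a third as well as DOPG, and its product needs comparing with the starting mix by LC-MS/MS. Your vesicles go straight from the extruder to the calorimeter, and hydration followed by 100 nm extrusion produces no detectable shift in this mixture.

I would proceed as follows.

1. Dry the well-mixed stock to a film and remove the remaining solvent under vacuum.
2. Hydrate it in the same buffer as the polylysine, so that buffer mismatch does not add heat to each injection.
3. Extrude as planned, and do your usual checks of size and total lipid concentration.
4. Run the titration alongside a control of polylysine injected into buffer.

Keep the recipe at 84:15:1, describe the preparation in your methods, and fit the data with a DOPG mole fraction of 0.15.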